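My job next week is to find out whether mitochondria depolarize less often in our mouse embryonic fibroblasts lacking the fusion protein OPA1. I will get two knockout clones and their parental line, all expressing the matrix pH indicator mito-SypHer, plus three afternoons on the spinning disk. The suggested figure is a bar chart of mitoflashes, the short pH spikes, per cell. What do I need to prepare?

I need a potential dye as well. Mouse embryonic fibroblasts without OPA1 show hardly any flashes, yet keep depolarizing at roughly the normal rate, so that chart could give the wrong answer. Not every lab sees the same thing, which means checking our clones myself.

1. I will load 20 nM TMRM to follow membrane potential and image both probes together at 37°C, about one frame per second, using 488 nm for SypHer and 561 nm for TMRM.

2. With SypHer hidden, I will mark sharp TMRM losses that recover, discarding focus shifts. They must stand clear of baseline noise, so I will try a noise-based threshold first. A few dozen per line is my starting target. If I struggle to find them, I will confirm that the dye loaded and the mitochondria are polarized.

3. Then I will reveal SypHer and look for a rise at each marked spot, allowing onsets one frame apart to begin with.

4. I will calculate depolarizations per cell per minute and the share with a flash, judging each clone against the parental line.

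If that share is high throughout, flash counts will do for these conditions. If it is low or differs, I will plot both numbers and compare depolarization depth, resting TMRM, resting pH and SypHer's response range before offering an explanation.

My benchmate asks, "But why would the flashes disappear? Don't you need to know that first?"

The cause is unsettled. OPA1 might help produce the pH rise, or losing it might just make the rise harder to see. Even fusion-deficient OPA1 partly brings flashes back in these knockouts, but that does not decide between the two. My plan works either way, because TMRM finds depolarizations without needing a flash. I am booking both lasers.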